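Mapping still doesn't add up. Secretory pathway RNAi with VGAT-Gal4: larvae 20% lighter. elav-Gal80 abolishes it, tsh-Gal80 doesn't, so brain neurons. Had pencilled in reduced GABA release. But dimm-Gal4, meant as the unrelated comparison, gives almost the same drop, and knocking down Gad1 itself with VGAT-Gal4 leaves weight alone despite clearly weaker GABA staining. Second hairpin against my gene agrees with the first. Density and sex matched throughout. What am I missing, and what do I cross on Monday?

You're probably hitting peptide secretion in the insulin-producing cells (IPCs). Both dimm-Gal4 and a commonly used VGAT-Gal4 label them in larvae, so your comparison may not be unrelated. As brain neurons, IPCs fit both Gal80 results, and the Gad1 knockdown argues against GABA, although residual GABA could suffice.

On Monday, I'd set up these:

1. Cross Dilp2-Gal4 to both hairpins, with parental controls and VGAT alongside. A similar drop would implicate IPCs, though this driver also weakly labels some nerve cord neurons.
2. Cross VGAT-Gal4 and dimm-Gal4 to nuclear GFP and stain larval brains for Dilp2, since lines vary. Overlap in the roughly seven IPCs per lobe is your quickest clue, within a week.
3. Start building VGAT > RNAi with Gal80 in IPCs, for example through Dilp2-LexA and LexAop-Gal80, and likewise for dimm. Restored weight is the decisive result. Check reporter loss in IPCs before reading partial rescue as a second site.

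If IPCs are unlabelled or Dilp2-Gal4 does nothing, stain VGAT > GFP for Dimm and test drivers for the overlapping peptide cells. If there is no overlap at all, the drivers may act separately, so test GABA release with RNAi against VGAT itself.

Save some knockdown larvae for haemolymph sugar and Dilp2 staining. High sugar with Dilp2 retained in the cell bodies would support failed secretion, but use well-fed animals, because starvation also causes retention. Do the subtraction even if both look normal, as IPCs may also affect size independently of insulin.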